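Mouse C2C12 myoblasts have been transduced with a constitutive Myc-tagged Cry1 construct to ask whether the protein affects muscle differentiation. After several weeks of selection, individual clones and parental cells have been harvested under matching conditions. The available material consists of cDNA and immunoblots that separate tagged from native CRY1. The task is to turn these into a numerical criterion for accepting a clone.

The introduced protein influences its own supply and removal. At steady state, synthesis equals loss, so

P = s × M / k,

where P is total CRY1, M is total mRNA, s is average translation per transcript, and k is the degradation rate constant. Expressing each as a ratio to parental gives

P ratio = s ratio × M ratio / k ratio.

Selecting bright bands assumes that s and k stay roughly fixed. However, CRY1 inhibits CLOCK-BMAL1, cutting native Cry1 transcription and the supply of protective PER, which may raise k. Whenever the k ratio exceeds the numerator, protein falls below parental, even with tenfold more message. The remaining CRY1 may also repress more effectively. Thus no minimum P follows from increased activity, and none belongs anywhere in the screen.

Measure activity in every clone showing full-length Myc-CRY1:

ΔCt = Ct(Dbp) − Ct(nonglycolytic reference)

ΔΔCt = ΔCt(clone) − ΔCt(parental)

Accept clones whose 2^(−ΔΔCt) repeatedly lies below the range of control replicates. Faster turnover remains a hypothesis, which a cycloheximide chase can test.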